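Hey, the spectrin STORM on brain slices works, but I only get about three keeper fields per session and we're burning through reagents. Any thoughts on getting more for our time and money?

My best bet is to move the search for good fields out of your STORM session. Screen sections in PBS on a confocal or widefield, map well-stained axons lying flat within a few microns of the glass, and add blinking buffer only when you're ready to acquire.

For one session, also note why each reject failed and how long you spent searching versus recording. Then tackle the biggest loss, which I'd expect in this order:

- If fields are hazy or axons leave focus, cut thinner cryosections, around 5 to 10 µm, and collect them directly onto coated #1.5 coverslips. Cutting along a tract gives you more long, in-plane axons.
- If later fields blink worse, the buffer is probably acidifying. Seal the chamber without bubbles and replace glucose oxidase buffer every hour or two. Pyranose oxidase is worth trying for long sessions because the pH holds steadier.
- If drift spoils runs, allow 15 minutes for settling, add fiducials and check that the section isn't lifting.
- If acquisition takes most of the time, reconstruct the first quarter and half of some existing keepers. If the roughly 190 nm period measures just as well, shorten your runs. Preview after a few thousand frames and abandon hazy fields early.

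For cost, antibody is usually the place to save. Stain in 30 to 50 µl drops under Parafilm in a humid box, and test two and four times your present dilution, judging by STORM because sparse labelling can look fine in widefield. Put several sections on each coverslip, freeze single-use MEA aliquots and mix only a chamber's worth of buffer at a time. Postfixed sections generally keep for a week or more in the fridge in PBS with azide, so you can return to good ones.

I'd start with prescreening and the shorter-run test, since neither needs new staining. If you only need the period, STED may give you far more fields per hour.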